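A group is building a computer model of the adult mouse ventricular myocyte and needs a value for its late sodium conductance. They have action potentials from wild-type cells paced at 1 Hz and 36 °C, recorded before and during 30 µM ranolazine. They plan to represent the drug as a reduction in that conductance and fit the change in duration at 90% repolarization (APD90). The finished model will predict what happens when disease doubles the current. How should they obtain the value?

The conductance should be fitted to direct current measurements and to the response to a more selective blocker. In mouse ventricular myocytes, 30 µM ranolazine prolongs APD90 even while it inhibits late sodium current. Its familiar off-target, IKr, is negligible in these cells, so it presumably acts on other currents, which remain unidentified. A model that treats it as a pure late current blocker will tend to push the conductance toward zero, and then wrongly predict that doubling the current does little.

Eleclazine at 10 µM shortens APD90 even in wild-type cells, which suggests that the basal current does matter. Collect the calibration data as follows.

1. Measure late current before and during 10 µM eleclazine. Step from −120 to −20 mV for one second every ten seconds. Subtract the current remaining when N-methyl-D-glucamine replaces external sodium, integrate from 350 to 800 ms, and divide by cell capacitance.
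2. Record action potentials at the same concentration, keeping the original pacing rate and temperature. Include time-matched vehicle recordings so that drift is not fitted as a drug effect.
3. Calculate each cell's change as 100 × (drug APD90 − baseline APD90)/baseline APD90. Also calculate triangulation, APD90 − APD25, because the effect may be confined to late repolarization.
4. Fit the conductance to the voltage clamp data, impose the measured fractional block, and check that the model reproduces the shortening.
5. Leave the ranolazine action potentials out of this fit. Assigning their prolongation to a particular potassium channel would be a guess.

Only then should the group simulate the doubled current. The evidence for these drug responses comes from few cells at one concentration per drug, so effect sizes must come from the group's own recordings. Predictions for faster pacing or intact hearts need separate checks, and the results should not be carried over to humans.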